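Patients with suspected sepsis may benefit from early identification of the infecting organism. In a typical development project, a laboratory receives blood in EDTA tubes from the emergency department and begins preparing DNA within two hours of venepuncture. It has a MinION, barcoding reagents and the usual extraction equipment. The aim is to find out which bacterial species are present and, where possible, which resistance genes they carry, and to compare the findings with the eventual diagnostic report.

The value of host depletion depends on h, the fraction of bases that are human, because perfect removal increases microbial yield by 1/(1−h) at equal throughput. In a flagged culture bottle, microbial growth has brought h down to roughly a third. Depletion then offers only about 1.6-fold while risking impure DNA that kills pores, so such broth is best extracted directly.

These specimens, however, come straight from the vein and have never been incubated. Leukocytes supply nearly all their DNA. At h = 0.999, the theoretical gain is a thousandfold, and fresh blood is often more host-dominated still. The customary depletion step is therefore correct.

1. Collect routine blood cultures in parallel. Set up a negative control and a control containing a known small amount of bacteria.
2. Apply a depletion kit intended for whole blood, such as MolYsis, at its specified sample volume. Lyse the human cells selectively and digest the released DNA.
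3. Pellet and wash the intact microbes as directed, then lyse them and purify their DNA.
4. Quantify by fluorometry. Expect very little DNA, often too little for meaningful absorbance ratios.
5. Use a PCR-based library preparation suited to low input. Bead-clean the products and check their concentration and purity before pooling.
6. Load the flow cell and monitor pore activity.
7. Filter out the remaining human reads, classify the rest, and interpret each organism against the negative control and the culture result.

Bacteria can be very scarce in blood, so a negative result does not exclude infection, and reagent contaminants can rival the true signal. Depletion also discards cell-free microbial DNA and may lose fragile organisms. Estimate coverage by dividing an organism's sequenced bases by its genome size. It will often fall well short of the 25× wanted for resistance genes, and phenotypic susceptibility testing is still required.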